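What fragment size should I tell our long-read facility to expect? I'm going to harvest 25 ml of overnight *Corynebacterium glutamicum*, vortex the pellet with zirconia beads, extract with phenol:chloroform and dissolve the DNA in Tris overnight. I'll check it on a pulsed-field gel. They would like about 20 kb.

The earliest step in your workflow is also the roughest. A fragile product's size is capped by the worst treatment it meets, since later care rejoins nothing. With beads, expect a smear around 2–8 kb, well short of the request, even if the concentration looks excellent.

Omitting the beads and trusting detergent leaves the DNA inside these cells. What can deliver about 20 kb is detergent combined with Zymolyase. It is sold to digest yeast glucan, which your organism lacks, but it contains protease as well, and that may be why it helps.

Take the pellet up in 2 ml of the complete lysis buffer, with 5 mM DTT, 2% each of SDS, Triton X-100 and Tween-80, and 30 units of Zymolyase 100T. Allow 30 minutes at 50°C before 3 hours at 37°C, then extract by inversion. Experience is limited to one isolate, so quote the facility a size only after seeing your gel.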